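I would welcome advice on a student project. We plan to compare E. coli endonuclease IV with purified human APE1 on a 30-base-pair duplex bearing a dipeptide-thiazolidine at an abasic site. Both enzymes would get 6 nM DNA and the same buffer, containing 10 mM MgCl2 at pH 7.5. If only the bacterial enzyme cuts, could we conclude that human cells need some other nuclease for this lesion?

No, because that buffer lets endonuclease IV cut the adduct while almost silencing APE1 on it. The magnesium does most of the harm, and the pH contributes less.

Add a second APE1 series in 30 mM HEPES-NaOH pH 6.8, 0.1 mM MgCl2, 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA, correcting for any EDTA in your stocks. Work at 30°C and raise the enzyme until cleavage levels off, at around 10–20 nM. Then follow the adduct band on a urea gel from 5 to 40 minutes. Run abasic, lesion-free, no-enzyme and APE1 plus 10 mM EDTA controls. Repeat with a 3′ label, looking for a peptide-bearing fragment above the abasic product to show that the intact adduct was cut.

Would APE1 then do this job in cells? My guess is that it would be sluggish at best, given its sensitivity to magnesium. Have the student compare the enzymes in both buffers, and test APE1 at physiological magnesium before proposing any cellular role.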